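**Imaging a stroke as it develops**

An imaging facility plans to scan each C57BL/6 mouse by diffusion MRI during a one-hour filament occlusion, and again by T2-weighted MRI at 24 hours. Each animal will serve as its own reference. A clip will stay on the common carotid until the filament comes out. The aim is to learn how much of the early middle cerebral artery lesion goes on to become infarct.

Lesions on these scans arise wherever blood supply fails, including territory the surgeon never targeted. Many C57BL/6 mice feed the posterior cerebral artery from the carotid alone, so even a temporary clip can add hippocampal and thalamic damage and make the lesion about twice as large. Omit the clip and enter through the external carotid. Tie the pterygopalatine artery temporarily to reduce collateral supply, and choose a filament coated for only 1.5 mm to spare the posterior artery's origin. Published experience is mixed, so check posterior slices in your first scans.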